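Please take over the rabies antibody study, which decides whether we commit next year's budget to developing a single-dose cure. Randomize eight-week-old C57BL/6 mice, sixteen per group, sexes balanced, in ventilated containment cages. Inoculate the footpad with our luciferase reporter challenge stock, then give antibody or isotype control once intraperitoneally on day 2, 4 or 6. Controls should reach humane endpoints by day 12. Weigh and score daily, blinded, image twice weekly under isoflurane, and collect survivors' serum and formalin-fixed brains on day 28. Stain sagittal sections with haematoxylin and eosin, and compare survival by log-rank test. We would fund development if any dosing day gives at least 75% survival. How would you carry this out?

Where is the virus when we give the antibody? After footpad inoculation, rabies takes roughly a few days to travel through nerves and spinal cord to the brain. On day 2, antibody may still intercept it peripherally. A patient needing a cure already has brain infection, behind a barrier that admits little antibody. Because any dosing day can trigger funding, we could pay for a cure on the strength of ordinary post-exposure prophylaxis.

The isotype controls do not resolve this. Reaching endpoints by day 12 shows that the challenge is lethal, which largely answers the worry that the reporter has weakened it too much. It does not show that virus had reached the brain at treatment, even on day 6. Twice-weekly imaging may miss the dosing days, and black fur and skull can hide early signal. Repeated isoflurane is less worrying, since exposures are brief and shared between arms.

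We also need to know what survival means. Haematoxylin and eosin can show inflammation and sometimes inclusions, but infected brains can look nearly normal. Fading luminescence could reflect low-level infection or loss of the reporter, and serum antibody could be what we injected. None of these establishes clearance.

Could a mouse that looks well on day 28 still die of this infection? We give the antibody once, and with a half-life of perhaps one to two weeks, some will remain when we stop. Neutralization limits spread but need not remove virus from infected cells. Unless the mouse's own immunity takes control, virus held in the footpad or nerves could advance again as the antibody wanes, and rabies can incubate for months. A cured mouse and one whose disease is merely postponed could both outlive the controls and have dark scans. Killing them on day 28 removes our chance to tell them apart, and tissue tests cannot replace it, because they may miss a small reservoir.

We would therefore make two changes. First, we would follow all survivors for about four months, continuing to score them and image footpad, spine and brain, and only then collect tissues and apply the 75% threshold. Results on protection and dose timing differ between laboratories, so we would check long-term survival separately for each dosing day. Second, we would test brains from a few companion mice at each dosing time, so that we call lasting protection a cure only where infection was already established. The budget decision should wait for that follow-up.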